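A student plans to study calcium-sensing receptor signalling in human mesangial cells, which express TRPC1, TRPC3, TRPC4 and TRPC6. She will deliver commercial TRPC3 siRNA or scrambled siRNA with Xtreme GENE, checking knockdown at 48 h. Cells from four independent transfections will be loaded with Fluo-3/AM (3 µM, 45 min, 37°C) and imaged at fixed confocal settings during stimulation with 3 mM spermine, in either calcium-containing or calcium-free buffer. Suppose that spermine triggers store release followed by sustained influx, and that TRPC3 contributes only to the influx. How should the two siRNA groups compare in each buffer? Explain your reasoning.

By the time a cell reaches the microscope, it has had 48 h to lose TRPC3 and 45 min to take up dye. Both groups have met the same transfection reagent and loading conditions, and on your premise their receptors and release machinery are equivalent. Spermine then activates the receptor, IP3 opens the stores within seconds, and entry across the plasma membrane sustains the signal over the following minutes.

The cell is most vulnerable while waiting in calcium-free buffer. Its stores keep leaking and its pumps keep exporting calcium, so a long wait, especially with EGTA, could leave little to release. A minute or two should cost only a modest fraction, similarly in both groups. Loading and de-esterifying with calcium present, then switching shortly before stimulation, avoids the problem. The receptor also loses its usual agonist during that switch, but spermine is itself an agonist, and 3 mM is a strong stimulus.

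The cell could also be injured by spermine, giving a leak that resembles influx. However, that toxicity arises largely from oxidation by serum amine oxidase, and should be minor over a few minutes in serum-free buffer. The cell should still be signalling normally when measured.

In calcium-free buffer, expect essentially the same transient in both groups, measured as F/F0, followed by a return towards baseline, because there is no calcium for TRPC3 to admit. In calcium-containing buffer, both should show the initial rise, but the TRPC3 siRNA cells should have a lower sustained plateau and a smaller integrated response. Their peak may also be somewhat lower where influx overlaps release. The plateau will probably be reduced without disappearing, since knockdown is incomplete and TRPC1, TRPC4 and TRPC6 remain available.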